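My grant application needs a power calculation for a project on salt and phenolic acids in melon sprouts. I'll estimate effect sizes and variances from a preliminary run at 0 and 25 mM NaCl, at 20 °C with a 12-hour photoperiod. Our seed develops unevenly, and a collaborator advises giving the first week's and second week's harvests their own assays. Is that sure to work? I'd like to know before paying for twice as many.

Yes, it will keep a change in the proportions of the two harvests from entering your estimate as a chemical response. Without it, you'd be mixing groups that differ about fourfold in phenolic acid classes, generally more than mild salt moves them. Salt can enlarge the late group, and a response confined to one group gets diluted, so you could size the project around the wrong effect.

Whether you'll need fewer trays is unknown, as the two sampling schemes haven't been compared directly. Salt responses can also be small.

Start with harvests on days 6 and 14 for controls and days 7 and 15 for salt, taking only sprouts with fully expanded cotyledons. Keep a separate count, weight and assay for each tray's two picks, and note their shares and dates. Estimate salt, cohort and interaction effects in a model that links picks from the same tray.

Base the power calculation on variation between trays within each cohort and the smallest response you care about. Count trays as your replicates, and budget two assays for each.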